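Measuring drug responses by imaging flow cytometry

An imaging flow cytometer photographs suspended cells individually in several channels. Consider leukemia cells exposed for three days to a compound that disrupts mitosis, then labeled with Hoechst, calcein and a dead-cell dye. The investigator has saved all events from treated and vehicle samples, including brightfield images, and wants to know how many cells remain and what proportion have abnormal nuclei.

Draw the first gate on cell bodies, using calcein and brightfield, and include dead-dye-positive cells. The customary opening gate on Hoechst-positive events is unsafe here. Treatment can leave cells without visible nuclear staining while they still exclude the dead-cell dye, so that gate may discard strongly affected cells as debris.

Within each single body, build an independent DNA mask and classify the nucleus as intact, fragmented or undetectable. Several fragments still belong to one cell. Review treated images before imposing size limits, and avoid circularity gates.

Report total cells, the fragmented fraction, and f, calculated as cells with undetectable nuclei divided by all cells. Nuclear dimensions apply only to the remaining 1 − f. If f approaches one half, mean nuclear area omits about half the sample.

How widely compounds cause this is uncertain. Score image galleries blind, verify that vehicle f is near zero, and run unstained treated cells. A dark Hoechst channel does not establish DNA loss, which needs confirmation with another DNA dye or lamin staining after fixation.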